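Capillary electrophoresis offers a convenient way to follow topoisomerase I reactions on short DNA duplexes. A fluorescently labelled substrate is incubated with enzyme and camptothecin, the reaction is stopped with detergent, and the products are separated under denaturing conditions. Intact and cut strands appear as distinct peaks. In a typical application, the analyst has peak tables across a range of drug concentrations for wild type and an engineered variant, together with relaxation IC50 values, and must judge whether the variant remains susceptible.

The judgement depends on how large the cut-strand peak becomes as well as on the concentration at which it grows. Curve-fitting software often rescales each series from zero to one and returns only the midpoint, CC50. A variant yielding a mere trace of drug-induced product can then look as responsive as wild type, or more so. A normal relaxation IC50 does not settle the matter, because inhibition of catalysis need not be accompanied by abundant trapped complexes.

Use the following procedure.

1. Establish that both preparations are active without drug. Use the same enzyme and duplex concentrations, and extend the titration until the response levels off.
2. For each injection, calculate 100 × cut peak area / (cut + intact peak areas). This gives the percentage of input strand broken, the counterpart of nicked plasmid on a gel. Keep this scale throughout.
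3. Fit cleavage = baseline + A × c^h / (CC50^h + c^h). Here c is camptothecin concentration, h is the Hill slope, and A is the greatest increase attributable to drug. Take the baseline from that enzyme's own drug-free reaction, since topoisomerases cut some DNA unaided.
4. Divide the variant's A by the wild type's A, estimating uncertainty from independent reactions. Place little trust in a CC50 drawn from an almost level trace.
5. Assign sensitivity only when both A and potency are maintained. A pronounced fall in A or rise in CC50 points to biochemical resistance. Treat a fivefold or greater fall as a loose guide and lesser falls as partial responses, because no threshold has been validated.

If only the midpoints were exported and they look normal, record retained potency and withhold classification until the peak areas are retrieved.

Experience with collapsed plateaus is limited to a few bacterial type II enzymes, so their frequency in topoisomerase I is uncertain. Confirm the assignment in otherwise identical cells, where any remaining sensitive copy of the enzyme may obscure resistance.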